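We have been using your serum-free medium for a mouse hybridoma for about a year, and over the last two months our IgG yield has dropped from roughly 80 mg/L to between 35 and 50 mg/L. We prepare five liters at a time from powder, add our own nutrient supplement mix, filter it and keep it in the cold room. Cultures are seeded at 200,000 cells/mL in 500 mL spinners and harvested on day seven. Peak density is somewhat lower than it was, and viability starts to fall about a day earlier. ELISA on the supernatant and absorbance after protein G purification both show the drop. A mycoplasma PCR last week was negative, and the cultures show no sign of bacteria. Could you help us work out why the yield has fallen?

The likeliest cause is a nutrient shortfall in the prepared medium or supplement, since the cultures both peak lower and die earlier. Glutamine is the first suspect because it degrades in solution. Check whether storage times, supplement stocks, powder lot or water changed two months ago.

The quickest test is to grow your current cells in duplicate in stored medium, stored medium plus 2 to 4 mM fresh glutamine, and fresh medium with newly made supplements. Include an early-passage vial, once recovered, in the fresh medium. Measure viable cells and glucose daily, and IgG on days five and seven.

If glutamine restores yield, add it just before use or switch to a stable dipeptide. If only fresh medium works, replace your supplement stocks, protect the medium from light and use batches within two to four weeks. Add any lipids after filtration from sterile stock, since filters can remove them.

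If only the early vial performs, the line has probably drifted toward low producers. Restart from that stock or reclone, and limit continuous culture to about two months.

If everything stays low, check spinner speed, gas exchange, temperature and CO2, and send us your powder lot numbers and growth curves so we can investigate the lot. Meanwhile, feeding glucose and glutamine around day three may recover some yield.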